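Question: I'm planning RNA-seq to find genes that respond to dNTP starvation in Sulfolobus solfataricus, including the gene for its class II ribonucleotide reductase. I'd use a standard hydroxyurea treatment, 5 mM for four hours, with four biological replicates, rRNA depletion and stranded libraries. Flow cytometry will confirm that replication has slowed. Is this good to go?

Best answer: You're using a slowdown as evidence of a shortage. Synthesis also slows when the machinery itself is hindered, and in that case continued deliveries can leave more building blocks than before. Your cytometry could look the same either way.

Hydroxyurea may leave a class II reductase working. Under conditions like yours, dATP, dGTP and dTTP can climb roughly two- to threefold relative to NTPs, plausibly because they go unused, while dCTP can fall up to twofold. Your "starvation genes" might therefore come from stressed cells with an excess of three precursors. Other labs' results don't all agree, so find out what your cells do before paying for libraries.

Run a pilot across doses and times, down to the weakest treatment that slows replication. Keep the cytometry, add viability and intact cell counts, and measure every dNTP and NTP in the same extracts. Raw amounts won't settle it, because dead cells lose their nucleotides. Divide by summed NTPs if those track intact cells. If they don't, work per intact cell, since rising NTPs would also imitate starvation.

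If several dNTPs drop markedly, your description has support. If most rise and only dCTP dips, describe the experiment as a response to hydroxyurea and replication stress.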